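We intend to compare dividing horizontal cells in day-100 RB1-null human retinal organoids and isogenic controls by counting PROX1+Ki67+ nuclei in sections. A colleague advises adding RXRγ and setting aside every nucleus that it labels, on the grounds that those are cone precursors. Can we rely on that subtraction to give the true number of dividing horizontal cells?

No. RXRγ reveals co-expressing cells, but the subtraction is unvalidated.

Proliferating cone precursors in these mutants express PROX1, so the PROX1+Ki67+ total is T = H + C + P, comprising horizontal cells, cone precursors and possibly progenitors. Subtracting the RXRγ+ cells among them, R, leaves H + P only if R equals C. The remainder therefore counts candidate neurons, among which further VSX2 staining flags likely progenitors.

Check that RXRγ labels your tumor-like cells and spares control horizontal cells. If so, read it in every counted nucleus and report R and T − R separately. If not, try CRX or OTX2.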